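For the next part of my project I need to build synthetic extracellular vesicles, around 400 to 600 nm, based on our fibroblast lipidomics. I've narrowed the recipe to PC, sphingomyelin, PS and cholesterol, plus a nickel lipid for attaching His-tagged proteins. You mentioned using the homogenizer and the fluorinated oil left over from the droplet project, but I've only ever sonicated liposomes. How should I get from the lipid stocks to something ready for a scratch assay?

Start with sonicated liposomes as usual. The homogenizer traps them in tiny droplets, where they fuse into vesicles of roughly the droplet size. Allow two days, and try a protein-free pilot first.

1. Mix the chloroform stocks at your lipidomics ratios for the pilot. A reasonable default is 37.5:15:15:30 PC, sphingomyelin, PS and cholesterol, plus 2 mol% nickel lipid and 0.5% fluorescent lipid. Dry under nitrogen, then under vacuum for an hour.

2. Hydrate to 5.4 mM in HEPES-buffered saline at 55 °C and sonicate until nearly clear. Cool, then add 20 mM MgCl2 just before emulsifying.

3. Add two volumes of FC-40 containing about 1.4 wt% PEG fluorosurfactant and 20 mM Krytox 157 FSH, which recruits the lipids through magnesium. Check what the leftover oil already contains.

4. Homogenize at roughly 29,000 rpm for three minutes, avoiding heating, and leave overnight at 4 °C.

5. Add one aqueous volume each of osmotically matched buffer and perfluorooctanol. Once the phases clear, collect the top layer, avoiding the interface.

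6. Clean up by size exclusion, then measure size and concentration by nanoparticle tracking. A peak below 200 nm suggests unfused liposomes, so try less lipid.

7. Compare the pilot with its starting mix by LC-MS with internal standards. Fusion and release can deplete PC, probably into the oil, so PS may end up above target. Divide each target fraction by that lipid's measured retention (final over initial), rescale to 100%, and recheck the next batch, since retention may change with the recipe.

8. Incubate with His-tagged protein for an hour, starting at one protein per 20 to 50 nickel lipids, then remove free protein. Avoid EDTA and imidazole, which disrupt attachment.

9. Scratch a confluent monolayer, wash, and try 10^8 to 10^10 vesicles per mL in low-serum medium, imaging over 24 hours. Include buffer, bare vesicles, soluble protein and a full-serum positive control. Check viability too, since residual perfluorooctanol or nickel can slow closure.

Work aseptically with filtered solutions, because the finished vesicles won't pass intact through a 0.22 µm filter.

If exact composition matters most, or you don't need efficient cargo encapsulation, warm extrusion of the unsonicated suspension through an 800 nm membrane is a simpler, oil-free alternative, though sizes will be broad and some vesicles multilamellar.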